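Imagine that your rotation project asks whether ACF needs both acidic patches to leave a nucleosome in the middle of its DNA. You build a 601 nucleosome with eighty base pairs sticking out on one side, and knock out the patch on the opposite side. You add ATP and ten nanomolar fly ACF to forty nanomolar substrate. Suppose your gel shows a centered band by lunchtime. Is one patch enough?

Each lane is a snapshot of a working reaction, and when enzyme is scarce, intermediates linger. This nucleosome can sit in the middle at lunchtime and head toward an end overnight, or days later.

So repeat the course with a hundred nanomolar ACF, and sample your original tube tomorrow, with wild-type and no-ATP controls kept equally long. Go on for several days if the answers conflict, bands keep shifting or you haven't enough enzyme. If both stay centered, trust your short assay. If only the mutant moves on, and only with ATP, call centering an intermediate.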